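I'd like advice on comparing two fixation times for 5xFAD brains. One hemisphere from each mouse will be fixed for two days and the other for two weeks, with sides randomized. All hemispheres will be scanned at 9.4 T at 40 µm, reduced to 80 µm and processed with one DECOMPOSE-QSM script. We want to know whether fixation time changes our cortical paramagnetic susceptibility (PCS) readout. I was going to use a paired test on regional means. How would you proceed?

Go ahead with the paired comparison on your 80 µm maps, with no resolution adjustment.

Voxel size causes trouble when it differs between the things being compared. In fixed amyloid-model mouse cortex at 9.4 T, downsampling and rerunning DECOMPOSE-QSM raises mean PCS and lowers diamagnetic magnitude, so a coarser group can seem richer in iron than a finer one. Your two conditions share their acquisition, final voxel size and script, so that mismatch is absent. This holds whether the shift comes from plaques or from processing.

I would run it this way:

1. Rinse and mount all hemispheres alike, and let them reach the same temperature before scanning. Stagger fixation if you can, so that each session includes both conditions.
2. Acquire at 40 µm and reduce to 80 µm as planned.
3. Run your script with fixed settings for phase unwrapping, background removal, inversion and decomposition.
4. Inspect the maps with the fixation labels hidden, applying one exclusion rule for bubbles, damage and failed unwrapping.
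5. Outline corresponding cortical regions in each pair, leaving out prominent vessels and artifacts. Choose the primary region before looking at any values.
6. Extract mean PCS and mean diamagnetic magnitude for each hemisphere. Subtract the two-day value from the two-week value within each mouse.
7. Plot those differences and, if they look roughly normal, apply a paired t test with the mouse as the unit. Give the mean difference and its confidence interval, along with the voxel size and processing settings.

Describe the outcome as a change in PCS, since that component is not specific to iron. If the difference is large enough to matter for your later experiments, adopt a single fixation time for all of them.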